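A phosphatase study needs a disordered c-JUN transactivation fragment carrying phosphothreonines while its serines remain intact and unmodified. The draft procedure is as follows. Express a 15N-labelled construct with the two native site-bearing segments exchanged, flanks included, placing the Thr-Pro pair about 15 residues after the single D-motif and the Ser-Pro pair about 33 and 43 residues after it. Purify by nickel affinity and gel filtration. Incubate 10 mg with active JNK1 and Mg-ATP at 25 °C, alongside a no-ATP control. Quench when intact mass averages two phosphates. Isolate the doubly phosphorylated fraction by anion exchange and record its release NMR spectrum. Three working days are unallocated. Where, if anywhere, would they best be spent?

JNK1 is being asked to modify two threonines, but it will also act on both serines in the same chain. Exchanging the segments should favour the threonines if distance from the D-motif controls the order of phosphorylation. However, the flanks travel with their sites, so any preference for the serines or their local sequence travels too, though results differ between labs on whether such preferences outweigh distance. A disordered chain can readily bring residues 33 and 43 positions away to the active site. The exchange might reverse the order, or it might merely make the four rates similar.

The following steps would conceal that second outcome. An average of two phosphates says nothing about their positions, and anion exchange selects mainly by charge, so it may pool the desired product with serine-phosphorylated isomers. That fraction could have a clean peak and exactly the right mass. The release spectrum would expose the mixture, but only after all 10 mg had been committed. Even modest serine occupancy matters, since a phosphatase would then be presented with competing substrates.

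Other side effects look less threatening. Nickel carryover is reduced by gel filtration, and proteolysis during incubation would show in the intact mass and the no-ATP control. Residual kinase could keep working during purification, but quenching and separating it from ATP address that. None of these needs three days, whereas site selectivity determines whether the preparation can work at all, and the nitrogen label already provides a way to see it.

I would spend the days before the bulk reaction, following a small aliquot by serial proton-nitrogen correlation spectra at the intended concentrations and temperature, using the time to identify and track all four sites. If both threonines become substantially phosphorylated while the serines remain essentially untouched, scale up and quench within that window, whatever the average mass. If serine phosphorylation rises alongside them, withhold the bulk protein from JNK1 and make the fragment by ligation with a synthetic phosphothreonine peptide.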